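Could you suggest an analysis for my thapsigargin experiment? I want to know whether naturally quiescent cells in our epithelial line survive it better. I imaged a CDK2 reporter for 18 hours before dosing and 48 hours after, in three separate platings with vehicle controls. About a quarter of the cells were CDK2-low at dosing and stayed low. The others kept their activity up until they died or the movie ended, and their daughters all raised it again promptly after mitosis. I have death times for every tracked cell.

Survival data like yours come from whichever states cells occupy during the stress, and those need not match their states at dosing. Often a substantial share of cycling cells turns quiescent after treatment and survives better, diluting the contrast between the starting groups. Those lineages then need a class of their own.

Your traces show no such lineages. Active cells stayed active and their daughters resumed cycling, so the converting fraction is zero and the ordinary two-group comparison is right.

Label each founder as quiescent or cycling at dosing, and record its lineage as dead when the last member dies. Censor lineages that are alive at 48 hours or lost from view. Draw two Kaplan–Meier curves, and estimate the survival difference with an interval that reflects variation among platings. Do the same for vehicle. Since division gives cycling lineages more chances to last, check the result with each cell's weight halved at mitosis.

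Report that you saw no conversion, and describe any difference as an association between quiescence and two-day survival.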